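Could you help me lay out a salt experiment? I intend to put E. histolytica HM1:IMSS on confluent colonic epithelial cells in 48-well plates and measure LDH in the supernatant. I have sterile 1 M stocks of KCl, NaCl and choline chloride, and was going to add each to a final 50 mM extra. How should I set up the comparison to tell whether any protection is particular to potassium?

Give each salt a second dose, 12.5 mM, and include amoeba-challenged wells with no extra salt. Your two controls can each stop most of the killing at 50 mM. NaCl is about threefold less potent than KCl, yet can almost equal it there, so your layout could make selective protection look like a general salt effect. Add matching amoeba-free and detergent wells to check toxicity and the LDH readout.

If only KCl protects, you can stop there. If a control protects as well, continue as follows.

1. Prepare twofold dilutions of each chloride, giving final additions from 50 down to about 3 mM.
2. Prepare potassium sulfate from 25 mM downward, recording doses as potassium. This tests potassium without added chloride.
3. Add the salts immediately before the amoebae and sample at 60 minutes.
4. Scale killing to the no-addition wells, fit and inspect the curves, and obtain half-inhibitory concentrations with confidence intervals.

Call the protection potassium-selective if the sulfate tracks KCl and both controls need distinctly higher concentrations. If the curves overlap, leave that claim out.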